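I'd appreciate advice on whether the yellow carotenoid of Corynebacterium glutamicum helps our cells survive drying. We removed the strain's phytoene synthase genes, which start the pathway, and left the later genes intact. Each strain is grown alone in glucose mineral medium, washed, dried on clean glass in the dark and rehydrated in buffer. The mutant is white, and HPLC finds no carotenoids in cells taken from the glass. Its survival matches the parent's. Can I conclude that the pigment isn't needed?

Yes, for these conditions, provided your survival estimate is precise enough.

An early block leaves doubt when a host, neighboring organisms or a complex substrate could provide an intermediate for the remaining enzymes to finish. That situation calls for a downstream deletion and a feeding test. Your cells grow alone on glucose and minerals and then sit on clean glass, so they have no such supplier. You also measured the pigment's absence in the cells being tested. The existing mutant therefore answers your question.

For each independent culture, divide the viable count after drying by the count before drying, and take the logarithm. Compare strains with the experimental day as a block, averaging duplicate plates within each culture. Report the survival ratio between mutant and parent with its confidence interval, and check that it rules out a loss you would consider meaningful. Make sure the strains were harvested at the same growth phase, since that affects drying tolerance.

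Then state that the carotenoid is dispensable for surviving drying in the dark under your protocol. You need no further strains.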